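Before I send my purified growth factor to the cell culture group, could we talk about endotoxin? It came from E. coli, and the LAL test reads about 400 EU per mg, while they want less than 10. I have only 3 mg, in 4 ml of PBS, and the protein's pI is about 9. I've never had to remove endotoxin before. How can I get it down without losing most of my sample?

I'd bind it to a small cation exchanger and wash the endotoxin away. At pI 9 your protein should stick while the negatively charged endotoxin passes through, and the 40-fold reduction you need is realistic. Try about 0.2 mg first, on a proportionally smaller bed.

Soak 0.3 to 0.5 ml of SP Sepharose and its column in 0.5 M NaOH for a few hours, then equilibrate in 20 mM phosphate, pH 6.5, made with endotoxin-free water. Dilute your sample threefold in that buffer and load it. Basic proteins cling to endotoxin, so wash in the cold room with 30 to 50 column volumes containing 0.1% Triton X-114, then at least 30 without, because leftover detergent harms cells. Elute in small fractions with 0.5 to 1 M NaCl, and keep everything until you've found the protein.

If it won't tolerate low salt, pass it through a small Q membrane in PBS and collect the flow-through, although clearance may be poorer. Polymyxin resin is another fallback, but can lose more protein.

Use pyrogen-free, low-binding plastics throughout, since autoclaving doesn't reliably destroy endotoxin. Sterile filter, remeasure the protein, and repeat the LAL with a spiked control to rule out inhibition. You probably won't need to desalt, because growth factors are usually diluted at least a thousandfold into medium.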